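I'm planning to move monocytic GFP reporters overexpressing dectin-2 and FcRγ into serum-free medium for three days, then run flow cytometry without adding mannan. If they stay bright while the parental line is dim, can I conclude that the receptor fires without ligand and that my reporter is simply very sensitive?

Best answer: You'd be removing one possible source of stimulus while keeping another, and any remaining supply can keep a blank high. Bacteria given no iron carrier can still flourish because their casamino acid supplement delivers iron.

Your remaining supply is the cells themselves. With extra FcRγ, dectin-2 is probably responding to their high-mannose glycans, so you'd overestimate ligand-independent firing.

Test for self-recognition with about 48 hours in 25 mM mannose versus 25 mM galactose and plain medium, followed by a 16-hour mock stimulation. Dimming only in mannose supports it, provided that an unrelated pathway is spared. Also, sensitized cells can be brighter and have a lower EC50 yet carry less information, so compare channel capacity against receptor-only cells over nine or ten doses.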